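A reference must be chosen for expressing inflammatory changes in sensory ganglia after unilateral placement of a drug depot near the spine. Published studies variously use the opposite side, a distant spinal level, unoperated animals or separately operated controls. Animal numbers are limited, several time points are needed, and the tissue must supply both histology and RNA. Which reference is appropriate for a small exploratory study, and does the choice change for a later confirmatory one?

Use separately operated animals given a blank depot as the main reference at both stages, because only they separate the drug's effect from surgery and carrier. What changes is the scale and the supporting controls.

1. For exploration, use about four drug and four vehicle animals at each of two or three times. Collect the opposite ganglia as a secondary reference, remembering that unilateral inflammation and absorbed drug can affect both sides. Three or four unoperated animals at a single time will help reveal such a shift.

2. For confirmation, choose one primary time and outcome, power the drug versus vehicle comparison, and randomise and blind it. Add a time-matched sham without a depot if you need to claim that the carrier is harmless or to separate its effect from surgery. A buffer-soaked collagen sponge, for example, can recruit macrophages to nearby ganglia it probably doesn't touch. Without that sham, attribute changes shared by both depot groups to surgery and carrier together, even if the injury marker ATF3 is raised.

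If numbers are very tight, compare sides across the time course and place vehicle controls only at the expected peak, accepting that the other times describe the whole procedure. A distant level is best kept as a check on spread, since ganglia differ between segments.

To obtain both readouts, perfuse with cold saline, freeze one exposed ganglion for RNA and immersion-fix its neighbour for histology. Keep the level for each assay constant, and first check with dye that the depot reaches both.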